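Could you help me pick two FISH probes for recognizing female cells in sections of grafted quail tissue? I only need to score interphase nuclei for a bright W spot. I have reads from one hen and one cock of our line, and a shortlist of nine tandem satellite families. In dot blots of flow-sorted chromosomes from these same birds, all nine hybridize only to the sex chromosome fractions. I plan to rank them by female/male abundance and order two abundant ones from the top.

Your ranking is suitable. Female/male ratios mislead when a family also has autosomal copies, which can dilute W enrichment or differ between the sequenced birds enough to imitate it. Your sorted chromosomes show that these nine families have no detectable autosomal component in those very birds. Ratios also miss differences in arm position, but you will not be scoring arms in interphase nuclei.

Divide each family's read count by its library size, and calculate the female/male ratio, R. With only Z and W contributing, R = (Z + W)/(2Z), so W/Z = 2R − 1. A ratio of 3 thus implies roughly five times as much repeat on W as on Z, assuming similar Z arrays in both birds. A family with plentiful female reads and no male reads is better still.

Order two from the top, favoring abundant families because they should give brighter spots. Hybridize them to known male and female sections to set your scoring threshold and see how often sectioning removes the W signal. Then score the grafts with the cleaner probe.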